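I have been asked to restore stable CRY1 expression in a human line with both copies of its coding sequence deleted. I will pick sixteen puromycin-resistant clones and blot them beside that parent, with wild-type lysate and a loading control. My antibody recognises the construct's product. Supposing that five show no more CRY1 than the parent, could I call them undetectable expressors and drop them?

A failed blot would be the obvious worry, but the wild-type lane and loading control will expose that.

I am demanding a gain over parental, and such rules mislead when real successes can lack the gain. In ordinary cells, working CRY1 clones can fall below parental, probably because feedback cuts native production and destabilises the protein.

To fall below the baseline, though, there has to be a baseline. My parent makes no CRY1. Any detectable product, however unstable, counts as an increase, so comparing with the parent simply tests for presence.

I can conclude that those five make no detectable CRY1. I'll drop them, and take the clones with a full-length band into the usual rescue assay.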